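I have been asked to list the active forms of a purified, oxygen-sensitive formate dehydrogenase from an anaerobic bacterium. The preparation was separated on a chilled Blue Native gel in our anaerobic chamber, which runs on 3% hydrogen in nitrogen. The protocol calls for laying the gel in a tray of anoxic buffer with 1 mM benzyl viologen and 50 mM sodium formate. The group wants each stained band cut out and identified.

The usual approach is to stain under chamber gas, which can hide even major complexes when the enzyme is a hydrogenase. A few percent H2 supplies only about 30 µM of substrate, so for a hydrogenase inventory I would seal the gel under 100% H2 and keep chamber gas as a comparison. Here, though, the electrons come from formate, which is already plentiful in the buffer. Hydrogen pressure does not limit this reaction. I will stain in the tray as written, wait until no new bands appear, and cut them out.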